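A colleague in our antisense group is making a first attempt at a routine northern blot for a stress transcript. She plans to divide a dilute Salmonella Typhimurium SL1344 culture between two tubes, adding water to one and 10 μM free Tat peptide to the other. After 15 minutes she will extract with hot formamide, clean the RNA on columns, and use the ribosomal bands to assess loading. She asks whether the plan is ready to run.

Yes, it is. Tat, Salmonella and hot formamide together do bring a real problem to mind. When these cells are treated with Tat joined to a peptide nucleic acid (PNA), hot formamide gives shifted 23S and 16S bands despite column cleanup. That happens with targeting and scrambled conjugates alike, and it is why conjugate-treated cultures are extracted with lysozyme and RLT buffer by default.

What decides this review is the content of her two tubes. One receives water and the other receives the peptide alone, so neither contains a conjugate. Under these conditions, Salmonella given water or free Tat yields normal ribosomal bands after hot formamide extraction. Whatever the mechanism of the shift, the treatment that produces it is absent from her experiment.

Her usual prep is therefore appropriate, and she can read the ribosomal bands in the ordinary way. She should extract both samples with hot formamide, clean them on the columns, and run the northern blot as planned.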